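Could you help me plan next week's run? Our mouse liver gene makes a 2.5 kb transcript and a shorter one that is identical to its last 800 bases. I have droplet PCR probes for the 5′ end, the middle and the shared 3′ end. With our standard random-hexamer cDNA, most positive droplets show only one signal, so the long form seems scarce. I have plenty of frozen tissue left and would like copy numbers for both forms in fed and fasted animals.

Remake the cDNA first. Hexamers copy one RNA as several pieces, which enter different droplets and make long transcripts look scarce. You need one continuous cDNA per RNA.

1. Extract cold, pipetting instead of vortexing, and aim for an RNA integrity number above 9. Degradation can inflate 3′-only counts severalfold.
2. Design a single gene-specific primer just downstream of the shared 3′ amplicon. This is the crucial change.
3. Reverse transcribe about 500 ng of DNase-treated RNA in a tube, using SuperScript IV and only that primer. This can keep regions connected over nearly 3 kb.
4. Run a dilution series to get fewer than 20% of droplets positive for any target.
5. Per 20 µL, use 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. For two probes sharing a dye, use 250 and 500 nM. Generate droplets, seal and cycle.
6. Estimate long molecules per droplet as −ln(1 − f), where f is the triple-positive fraction of all droplets. Use the 3′-only droplets to estimate the short form. Divide by droplet volume and correct for dilution. If the long share falls on further dilution, suspect chance sharing of droplets.

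Before comparing animals, run full-length DNA, aiming for under about 6% partial patterns. Then compare a synthetic long RNA's Poisson-corrected intact fraction with electrophoresis, since premature enzyme stops mimic your short form. In cultured liver cells, check that short-form counts hold steady when you knock down the long form by about 80%.

Reverse transcription inside droplets suits two-region tests of long synthetic RNA, but it can also miss regions. Labs get differing results for unknown reasons, so either workflow needs that RNA control. Your counts will cover only molecules that retain the priming site.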